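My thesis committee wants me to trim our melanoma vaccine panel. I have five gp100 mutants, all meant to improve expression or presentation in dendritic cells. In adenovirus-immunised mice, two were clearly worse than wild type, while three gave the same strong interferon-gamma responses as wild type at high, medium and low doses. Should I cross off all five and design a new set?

Keep the three that tied for now. Strong vectors can mask an advantage even when diluted, possibly because each transduced cell still makes surplus antigen. Evidence is sparse, so check your own mutants.

Retest them beside wild type using lipid nanoparticle mRNA, with roughly ten mice apiece. Begin at 1.5 µg, primed and boosted intramuscularly, after confirming that wild type responds detectably but well below its adenoviral level. Also compare the vectors in dendritic cells from about six human donors. Pursue reproducible winners, and cross off a mutant once these tests also exclude a useful improvement.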